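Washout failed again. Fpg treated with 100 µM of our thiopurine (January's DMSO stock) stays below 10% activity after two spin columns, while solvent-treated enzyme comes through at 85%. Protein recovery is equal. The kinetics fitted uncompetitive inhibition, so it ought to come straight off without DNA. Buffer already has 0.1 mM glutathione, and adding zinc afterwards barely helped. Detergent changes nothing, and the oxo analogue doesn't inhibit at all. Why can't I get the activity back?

Most likely your stock has partly oxidised to the disulfide, which is attacking Fpg's zinc finger and ejecting the zinc. Thiopurines can oxidise in DMSO, and the inactive oxo analogue fits sulfur chemistry. Oxidised cysteines can't rebind zinc, and 0.1 mM glutathione, only equimolar with your compound, offers little protection. An uncompetitive fit doesn't establish reversibility, since irreversible inactivation can give the same pattern.

- Try rescuing the washed enzyme with 5 mM DTT or 1 to 2 mM TCEP for 30 minutes, with and without 10 µM zinc. Treat the solvent control identically. Recovery supports oxidation, though failure doesn't exclude it.
- Repeat the washout with January's stock and powder freshly dissolved without DMSO, each with and without 2 mM TCEP added before enzyme. If only the old stock without TCEP inactivates, storage is the culprit. If both do and TCEP protects, the powder probably contains disulfide or it forms in your buffer.
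- Check the old stock by LC-MS without reductant, looking for twice the parent mass minus two.
- Measure zinc release, since TCEP protection alone doesn't prove finger oxidation. Add compound to 5 µM Fpg and 100 µM of the zinc indicator PAR, without EDTA, and follow absorbance at 500 nm for an hour. Include solvent, enzyme-free and excess-TCEP controls.

If fresh, reduced compound still won't wash out, get an intact protein mass to look for a stable adduct, and repurify the compound in case a contaminant is responsible.

Check that the reduced compound inhibits at all before redoing the kinetics, since the disulfide may account for all the inhibition.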